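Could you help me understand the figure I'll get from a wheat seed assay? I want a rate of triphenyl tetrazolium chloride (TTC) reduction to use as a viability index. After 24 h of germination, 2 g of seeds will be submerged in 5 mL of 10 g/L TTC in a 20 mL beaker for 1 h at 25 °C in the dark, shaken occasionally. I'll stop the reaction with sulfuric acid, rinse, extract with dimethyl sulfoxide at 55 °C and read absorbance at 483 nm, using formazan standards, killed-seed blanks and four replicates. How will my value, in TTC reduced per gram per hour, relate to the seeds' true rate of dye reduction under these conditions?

Dehydrogenase activity in living tissue, mainly the embryo, reduces TTC to insoluble red formazan, one mole for one mole. The product stays where it forms, so rinsing loses little. Acid ends the reaction at a defined time, the standards convert absorbance to amount, and the killed seeds correct for background colour and non-enzymatic reduction.

Could the dye run short during the hour? You supply 50 mg, roughly 150 µmol, whereas these embryos should reduce something on the order of a few micromoles or less, so the bath barely changes. Penetration and oxygen supply do influence how fast submerged seeds reduce TTC, but they are part of the conditions whose rate you are asking about. Warm dimethyl sulfoxide dissolves formazan well, and you can see that extraction is finished when the embryos lose their red colour.

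Your value should therefore be a good estimate of the true rate of dye reduction, averaged over that hour, and suitable as a viability index for lots treated the same way.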